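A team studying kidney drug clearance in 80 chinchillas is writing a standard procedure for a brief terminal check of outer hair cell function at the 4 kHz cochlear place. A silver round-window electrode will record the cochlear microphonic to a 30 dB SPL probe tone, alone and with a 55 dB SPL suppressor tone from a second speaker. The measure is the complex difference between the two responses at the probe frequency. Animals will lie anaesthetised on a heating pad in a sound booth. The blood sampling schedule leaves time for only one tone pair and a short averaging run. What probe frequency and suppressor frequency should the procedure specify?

Our habit of putting the probe at the frequency of interest, with a suppressor just beside it, comes from otoacoustic emissions. It works there because the emission arises mainly around the probe's travelling-wave peak, which the neighbouring tone suppresses. We still have a localised peak at 30 dB SPL, but we need to ask whether our electrode can see it.

The round window records a complex sum of hair cell currents, weighted towards the base. Around the probe's peak, phase rotates quickly with distance, so neighbouring contributions largely cancel. With both tones near 4 kHz, we would be measuring what survives that cancellation, possibly mixed with basal currents driven by the returning emission. A small residual could then mean either damage or an interference notch, and one tone pair couldn't tell us which.

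Basal to the peak, phase changes slowly and the currents add. A probe about an octave below 4 kHz would therefore drive our target cells nearly in step. A 4 kHz suppressor would partly saturate their transducers, so the subtraction would recover their share of the probe response. The suppressor then sets the place, and losing either amplification or transduction there should shrink the residual.

At 55 dB SPL its excitation will spread somewhat basally, but that is acceptable for a regional check. Separate speakers keep loudspeaker intermodulation small, and the heating pad limits cooling during so brief a recording. Phase-locked neural activity would be more troubling with a probe near 1 kHz, so we should stay near 2 kHz, while avoiding the exact octave, where the probe's second harmonic coincides with the suppressor.

We should specify a 1.9 kHz probe at 30 dB SPL and a 4.0 kHz suppressor at 55 dB SPL, taking the complex difference at 1.9 kHz. We can be fairly confident in placing the suppressor at the target frequency, while the exact probe frequency is more a matter of judgement.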